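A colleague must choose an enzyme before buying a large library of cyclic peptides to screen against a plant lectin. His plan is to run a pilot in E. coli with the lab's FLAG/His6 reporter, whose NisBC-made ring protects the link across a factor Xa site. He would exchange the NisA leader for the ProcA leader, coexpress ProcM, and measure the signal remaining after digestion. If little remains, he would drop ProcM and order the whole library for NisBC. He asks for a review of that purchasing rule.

As planned, the pilot will reject ProcM for the wrong reason. This reporter gives no resistant product with ProcM while it carries FLAG, even behind the ProcA leader. With HA in that position, resistance becomes detectable. The likely explanation is that FLAG's concentrated charge hinders the enzyme, which meets the tag as part of its substrate. He could therefore commit his whole budget on the strength of an unsuitable tag.

He should revise the pilot as follows.

First, build the ProcM reporter with the ProcA leader, HA and His6. Leave the NisBC reporter with its NisA leader and FLAG, since that pairing works.

Second, express each with and without its synthetase. Add a further negative control in which one ring-forming residue is changed to alanine.

Third, capture by His6 and detect with the appropriate epitope antibody. Confirm a good undigested signal for every construct, so that poor expression cannot be mistaken for poor cyclization.

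Fourth, incubate matched portions with factor Xa or buffer. A cut linear peptide loses its detection tag, but a thioether across the site keeps it attached. Calculate percent resistance as 100 times digested signal divided by mock-digested signal. Compare these percentages rather than raw readings, because the antibodies differ. He should expect the HA construct to exceed its controls without assuming that it will be fully cyclized.

Fifth, if it unexpectedly shows no resistance, test ProcM on a natural substrate and look for dehydration of the reporter, at 18 Da lost per site, before drawing conclusions about the enzyme.

The tag decision also carries into the purchase. The effect is not established for other cores, but HA is the sensible starting point for a ProcM library if either epitope would serve. If the HA pilot gives enough cyclic peptide for his screen, he should keep ProcM as a candidate and specify HA in any library built for it. If a properly working pilot gives too little, he should order for NisBC.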